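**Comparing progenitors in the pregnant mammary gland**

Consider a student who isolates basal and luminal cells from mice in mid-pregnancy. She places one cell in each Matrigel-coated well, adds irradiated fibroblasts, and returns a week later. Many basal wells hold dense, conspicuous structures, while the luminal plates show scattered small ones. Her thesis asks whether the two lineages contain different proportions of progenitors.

The customary measure is the percentage of wells with an organoid, but this confuses how many cells found clones with how large those clones become. A tiny clone can contain colony-forming cells and still be invisible. For luminal cells, the resulting underestimate can be about twofold. That figure comes from one culture system, so the student must measure her own.

She should note which wells show structures, then dissociate every well separately. The seemingly vacant ones matter most, since any missed progenitors lie there. Each harvest goes onto irradiated fibroblasts in colony medium containing serum, EGF and 10 µM Y-27632, under 5% oxygen. Large clones are diluted, and everything else is plated whole. Epithelial colonies are counted after six or seven days.

Two quantities follow. Dividing colony-yielding wells by wells assayed gives frequency. Dividing a clone's colonies by the fraction plated gives its output, best shown as a distribution with a median. Lineages can match on the first and differ widely on the second. Neither establishes stem cell identity, which requires transplantation.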